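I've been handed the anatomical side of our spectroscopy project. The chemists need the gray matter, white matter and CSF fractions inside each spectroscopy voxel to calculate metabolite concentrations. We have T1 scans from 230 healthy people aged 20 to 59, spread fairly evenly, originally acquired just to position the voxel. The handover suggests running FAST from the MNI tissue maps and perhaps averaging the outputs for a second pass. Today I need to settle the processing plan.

My biggest decision is what goes into the first pass. MNI priors can make FAST overcall white matter at the expense of gray, even if they only initialize it. Averaging those outputs would feed part of the same error into my second pass. I'll therefore begin with no priors at all.

First, I'll sort the scans into decades. That gives me nearly 60 per band, and five-year bands would be thin for little expected benefit.

Second, I'll bias-correct and extract each brain, run FAST in native space without `-a`, `-A` or `-P`, and save the partial volume maps. I must look for recurring mistakes, such as lesions called gray matter, because those would survive averaging too.

Third, each decade needs a template. I'll scale its scans to a common gray matter intensity, align them rigidly to MNI so that size is preserved, and average. Then I'll alternate nonlinear registration and averaging, coarse to fine, until the root mean square difference between successive templates flattens.

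Fourth, I'll send each person's partial volume maps through their final transform and average the tissues separately.

Fifth, I'll register the appropriate decade's priors to each person and segment again, with `-A` for the maps, `-a` for the transform, and `-P` to keep them in the final classification. Without `-P`, I can't count on age matching to help. The chemists' fractions will be the means of the new maps within each spectroscopy mask.

For validation, I need manual labels on held-out scans. I'll calculate Dice, 2|A∩B|/(|A|+|B|), for automatic mask A and manual mask B, plus signed volume differences. I'll score gray and white separately, alongside prior-free and MNI-seeded baselines. I expect to beat prior-free segmentation for gray matter, though perhaps not for white. Without tracings, I could show only sensitivity to the priors.

Direct support is limited and mostly concerns younger adults. I have no correction factor to borrow, so I'll measure any gain inside our own voxels.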